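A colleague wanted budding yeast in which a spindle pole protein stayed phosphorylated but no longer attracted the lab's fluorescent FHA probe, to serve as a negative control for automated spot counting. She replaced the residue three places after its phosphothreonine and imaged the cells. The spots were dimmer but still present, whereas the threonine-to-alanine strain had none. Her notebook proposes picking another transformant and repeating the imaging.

Search beyond the motif before repeating anything. Model the probe with the full phosphoprotein, then disrupt any predicted second contact on the protein, on the probe, and on both. Compare spots, verifying unchanged phosphorylation and probe levels and no aggregation. Such a contact could preserve recruitment despite a correct +3 edit, so another transformant would probably look the same. Plentiful, exposed phosphothreonine could also preserve it, which becomes likelier if FHA domains with different preferences follow this protein. Neither explanation is established here, and this strain cannot yet serve as her negative control.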